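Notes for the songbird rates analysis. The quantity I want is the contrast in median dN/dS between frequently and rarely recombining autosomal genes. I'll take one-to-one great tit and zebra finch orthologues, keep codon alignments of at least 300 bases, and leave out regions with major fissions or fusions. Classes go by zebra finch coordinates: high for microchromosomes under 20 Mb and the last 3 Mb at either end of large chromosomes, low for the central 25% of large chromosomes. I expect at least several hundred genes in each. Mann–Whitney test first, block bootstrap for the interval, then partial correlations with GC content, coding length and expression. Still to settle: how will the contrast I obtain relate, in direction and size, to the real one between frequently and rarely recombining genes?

I am using position in place of measured recombination, so I should ask how badly it could sort the genes. In zebra finch, crossovers concentrate strongly near the ends of large chromosomes, leaving long interiors with very little recombination. Microchromosomes have high rates per megabase because even a short chromosome needs a crossover. My classes take opposite extremes of a severalfold or greater difference and discard the ambiguous middle. Some genes will still be misplaced, but mixing shrinks a contrast rather than creating one. If a tenth of each class belonged in the other, I would lose roughly a fifth of the difference, and erasing it would take nearly random assignment.

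Could genes have changed environment since the two species split? Passerine chromosomes are largely conserved, and I am excluding major fissions and fusions. Inversions will have moved some genes, and the great tit landscape need not be as sharply polarised, but this should add only modest dilution.

Position also carries differences in GC content, gene length and expression, and biased gene conversion can affect both dN and dS. These bear on why the classes differ, though they would still be part of the real difference between these sets of genes. My partial correlations will help with interpretation, provided I remember that GC is partly a consequence of recombination, so adjusting for it can remove real signal.

I expect my contrast to have the correct direction and approximately the correct size, erring somewhat on the small side. Most likely the frequently recombining genes will have the lower median dN/dS. I can proceed with these classes and the block bootstrap, reporting a mildly conservative contrast between high- and low-recombination regions without attributing all of it to more efficient selection.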